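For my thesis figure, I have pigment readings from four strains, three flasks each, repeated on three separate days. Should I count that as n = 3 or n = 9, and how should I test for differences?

Count it as n = 3, assuming each day began with fresh precultures. Flasks sharing a day and inoculum are technical replicates, so average them to give one value per strain per day.

Run an ANOVA on those twelve means with strain as the factor and day as a block, which removes day-to-day shifts. Follow with Dunnett's test for comparisons against wild type, or Tukey's for all pairs. Divide pigment by OD first if growth differs, and take logs if the spread rises with the mean. Avoid setting each day's control to 100% before testing, since that erases its variance.

Plot the three daily means, colored by day, with their mean and SD. The legend can read "n = 3 independent experiments, each with three flasks per strain."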